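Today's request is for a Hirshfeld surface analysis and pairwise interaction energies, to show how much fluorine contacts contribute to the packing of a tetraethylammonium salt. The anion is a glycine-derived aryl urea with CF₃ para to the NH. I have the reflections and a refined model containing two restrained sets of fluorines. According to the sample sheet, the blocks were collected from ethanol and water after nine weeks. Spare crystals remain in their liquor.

Every number I produce will assume that those atoms are fluorine, and so far only the synthesis says so. A basic salt of this type, left wet for weeks, can have its CF₃ hydrolysed to a carboxylic acid. Split, restrained sites could disguise the ten surplus electrons, and I would end up describing hydrogen bonds as fluorine contacts. Nobody has established how readily this happens, so the sample must decide.

First I will refine without the terminal atoms. A flat group with two maxima near 1.21 and 1.31 Å from carbon would point to an acid, especially with another oxygen 2.5–2.7 Å from one of them. Three maxima near 1.33 Å, or a ring, would favour CF₃. Meanwhile, I will submit the liquor, rinsed crystals and original powder for accurate mass by negative electrospray. The acid would be 23.998 Da lighter.

If fluorine holds up, the calculations can proceed. Otherwise I must refine two unrestrained oxygens, settle the protons and charge balance, and explain that we have a different compound with no fluorine contacts to analyse.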